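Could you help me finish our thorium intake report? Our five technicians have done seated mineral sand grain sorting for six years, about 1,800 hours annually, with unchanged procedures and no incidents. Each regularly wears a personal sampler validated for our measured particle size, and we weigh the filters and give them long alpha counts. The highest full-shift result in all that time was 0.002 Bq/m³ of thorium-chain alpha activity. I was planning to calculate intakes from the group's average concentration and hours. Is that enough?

Yes, your plan is suitable. Air estimates need checking against urine or lung measurements when workers have accumulated substantial exposure, have suspected abnormal intakes, or receive doses approaching 5–6 mSv a year. In those circumstances a severalfold underestimate matters, and the body holds enough thorium to reveal it.

Your highest concentration settles the question. Even breathing it for every eight-hour shift would give only about 0.003 Bq of thorium-232 per shift. Several years at 1 Bq/day produces roughly 0.2 mBq/day in urine and 20 Bq in the lungs, so your technicians would excrete under 0.001 mBq/day from work and retain under 0.1 Bq. Urine ICP-MS needs 0.002–0.01 mBq/day, with dietary thorium to contend with as well, and lung counting needs 10–30 Bq. Neither would tell you anything useful.

Go ahead with the ordinary calculation.

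1. Record the particle size and sampler validation in the report, so readers can see that collection was appropriate.
2. Calculate each filter's dust loading, L, in mg/cm². The percentage of alpha activity lost to self-absorption is about 30.3L − 4.90L² + 0.283L³. Divide by the fraction remaining, unless your results already include this correction. It will be small for lightly loaded filters.
3. Take the arithmetic mean concentration. Review the grouping if the geometric standard deviation reaches 2.5, remembering that counting noise adds scatter at these levels.
4. Multiply by each technician's hours and by 1.2 m³/h, the rate for light work.
5. Divide by six to obtain thorium-232, stating that you assume chain equilibrium.

As an upper check on your arithmetic, 0.002 × 1,800 × 1.2 ÷ 6 is about 0.7 Bq a year, and the result from your mean should be lower. Report those intakes without any extra multiplier, and continue routine air monitoring.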